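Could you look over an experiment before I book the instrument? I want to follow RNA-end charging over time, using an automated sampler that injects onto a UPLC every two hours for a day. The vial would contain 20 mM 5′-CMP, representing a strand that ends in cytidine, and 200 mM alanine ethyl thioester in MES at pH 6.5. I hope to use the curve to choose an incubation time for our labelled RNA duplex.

Replace the CMP with unprotected cytidine. Nucleoside 5′-phosphates give much less ester than nucleosides, and the best bet is that their added charge lifts the diol's pKa and slows its reaction. Your RNA's terminal residue is joined by a phosphodiester and reacts well, so CMP would give an unduly discouraging curve. Cytidine's 5′-hydroxyl stays almost untouched.

Keep your concentrations, use 0.5–1 M MES, and hold the vial at room temperature. Expect something approaching a quarter of the cytidine to be esterified by 18–24 hours. Identify the UPLC peaks against an NMR spectrum of the endpoint.

Experience with this substitution is mixed across labs, so on the first day run cytidine, CMP and your duplex separately, measuring pH 6.5 in each. For the duplex, use 0.5 µM labelled strand, 0.6 µM complement, 200 mM thioester, 500 mM KCl and 200–400 mM MES. Include a 3′-phosphate-ended control, and compare yields and sites at 16 hours.

Book the instrument for cytidine, and switch to timing the duplex directly only if you see a large mismatch or significant 5′-acylation.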